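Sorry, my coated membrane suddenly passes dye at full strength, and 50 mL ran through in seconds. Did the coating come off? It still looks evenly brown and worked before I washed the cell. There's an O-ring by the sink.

The coating is probably fine, and that O-ring is very likely your cell's seal. Without it, liquid runs around the membrane, which explains both the sudden flow and the undiminished dye. The even brown colour also suggests that the film is still there.

Release the pressure, open the cell and look for an empty groove. Rinse the ring, check it for nicks and refit it, keeping the membrane wet, centred and coated side towards the feed, with its porous backing underneath. In most stirred cells the ring presses on top of the membrane's rim. Tighten evenly, run water at low pressure, then repeat the dye test at your usual setting. Flush the outlet and discard the first few millilitres, since leftover dye will look like a leak.

If it still gushes, inspect the membrane against a light for a tear or a cut at the rim. To separate the two possibilities, fit a disc of intact plastic film in its place. Any flow then means a bad seal, while no flow points to a damaged membrane that needs replacing.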